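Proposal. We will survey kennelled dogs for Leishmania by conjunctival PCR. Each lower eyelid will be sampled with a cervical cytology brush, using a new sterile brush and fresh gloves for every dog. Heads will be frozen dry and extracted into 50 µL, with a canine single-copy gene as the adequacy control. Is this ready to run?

Review. Carryover between dogs is the obvious concern, and your fresh brushes and gloves deal with it.

I would pause over borrowing a scraper designed for a different anatomical site. Dislodging cells achieves little unless the device also reaches the lining, keeps what it gathers and surrenders it in the tube. Your brush may sit poorly behind a dog's eyelid, leaving thin samples and perhaps missed infections.

Abrasiveness is an unreliable guide here. In healthy cats, a small, soft flocked swab gives five to six times more host DNA than a cervical brush, probably helped by its better fit. For dogs that is only a suspicion, so please pilot both in about 28 uninfected animals with uninflamed eyes, randomising which eye gets which. Use your intended extraction, compare host-gene Ct within each dog, and take the higher-yielding device into the survey. Claiming better parasite detection would need a further comparison in infected dogs.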